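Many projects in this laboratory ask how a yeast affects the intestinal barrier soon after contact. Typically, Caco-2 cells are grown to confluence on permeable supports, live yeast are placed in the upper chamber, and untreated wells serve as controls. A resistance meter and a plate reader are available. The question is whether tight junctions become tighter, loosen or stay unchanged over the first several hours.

1. Reserve transepithelial electrical resistance (TEER) for checks before inoculation and for cell-free treatments. Live yeast tend to increase it for approximately six hours, possibly through surface buildup, so a rise proves neither tightening nor integrity.
2. Judge yeast-exposed wells by tracer flux, which can reveal leaks that TEER conceals. Give Lucifer Yellow apically at 1 mg/mL with the yeast.
3. Measure lower-chamber fluorescence, F (excitation 425 nm, emission 540 nm), at the outset and hourly for seven hours or more, as dye arrives slowly.
4. Allow for normal permeability by calculating 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Reproducible values above 100 indicate leakage, and those below favor tightening.
5. Verify that the cells survive, and examine ZO-1 and occludin, to tie any leak to junctions.
6. Run two doses and a harmless species to expose nonspecific rises in your system. The evidence extends only to three yeasts on Caco-2 without mucus or flow.
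7. If you have only an early TEER rise, report junction status as undetermined.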